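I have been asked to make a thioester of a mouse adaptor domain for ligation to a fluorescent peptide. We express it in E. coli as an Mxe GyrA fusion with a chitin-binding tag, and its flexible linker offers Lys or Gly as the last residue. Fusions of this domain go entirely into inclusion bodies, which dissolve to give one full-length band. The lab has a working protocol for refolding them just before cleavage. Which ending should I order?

I should choose the ending from the published cleavage table, which means Lys.

With a soluble fusion I would start from Gly. Usable yield is fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated. When a folded intein spends hours in cells at 25–37 °C, a Lys, Arg or Gln junction can lose nearly half its material to hydrolysis. Gly tends to survive and still releases well with 200 mM MESNA, although labs differ on this and it needs checking for each protein.

Our fusion, however, accumulates in inclusion bodies and comes out full length. Its intein starts working when I refold it, so Gly has no loss inside the cell to prevent. I need efficient cleavage afterward, which is what the table ranks.

1. I will order the Lys construct and grow a small culture.
2. I will wash and dissolve the inclusion bodies, confirming the usual single band on a thiol-free gel.
3. I will refold by our protocol and bind the fusion promptly to chitin without thiols.
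4. I will cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature.
5. I will check the beads for remaining fusion and look for a product 124 Da heavier than the free acid.
6. I will confirm that the peptide has a free N-terminal cysteine, then try a small ligation as near 1 mM as solubility permits.
7. I will test whether the fluorescent product still binds its partner before making a full batch.

The order can go in today with Lys at the junction.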